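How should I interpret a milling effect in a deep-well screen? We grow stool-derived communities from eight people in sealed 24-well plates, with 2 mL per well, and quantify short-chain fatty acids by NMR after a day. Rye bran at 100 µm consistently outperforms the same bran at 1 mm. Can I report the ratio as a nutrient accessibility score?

First add wells containing inert beads plus fermentable sugar. Use washed glass at both diameters and several masses from 0 to 500 mg, with identical glucose throughout. Unfed wells make too little acid to reveal anything.

Your ratio may include a physical contribution. Particles with no food value can increase these acids slightly, especially when small, and even a day in 5% glucose need not erase that. For each person, compare the bead size gap with the bran size gap at comparable surface area. Reports conflict, so check your own plates before naming the score.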